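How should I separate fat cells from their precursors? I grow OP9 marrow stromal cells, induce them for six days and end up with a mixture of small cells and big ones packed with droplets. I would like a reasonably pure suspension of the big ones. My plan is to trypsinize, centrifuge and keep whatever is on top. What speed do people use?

The detail that matters is OP9 at day six. Expect those adipocytes in the pellet, together with every earlier stage. It spans roughly 7–40 µm and includes many cells over 35 µm, so keeping only the top could cost you the whole preparation.

Skimming can work for human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures. The difference is unexplained, and the OP9 evidence is qualitative, so verify it in your own tube.

Save some mixed suspension, spin the remainder gently and search the surface, supernatant and pellet for nucleated, lipid-rich cells. Compare counts and diameters with the saved sample, especially above 30 µm. Free oil suggests breakage.

If a floating layer appears, harvest and wash it. Otherwise, separate by size. Conventional fluorescence sorting can lose about half the large cells even at 10 psi. Deterministic lateral displacement through micropillars is much gentler, and 42 µm gaps with a one-fifteenth row shift cut at about 19 µm. Calibrate with your cells, stir and filter the input, and reconcentrate gently afterwards.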